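Testing a biofilm remover requires plenty of biofilm to remove. With Acinetobacter baumannii on glass, an unshaken starter supplies much more than a shaken one at the same starting density, probably because accumulated signals prime attachment. What I take from this is that equalising cells on assay day doesn't equalise their condition.

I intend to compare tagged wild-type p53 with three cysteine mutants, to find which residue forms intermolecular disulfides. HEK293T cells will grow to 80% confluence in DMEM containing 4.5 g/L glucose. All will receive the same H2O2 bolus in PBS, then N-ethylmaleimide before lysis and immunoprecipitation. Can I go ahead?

Here too I need a strong baseline from cells whose preparation I've taken for granted, although preparation can govern later behaviour. Growth medium takes the place of shaking, and the wild-type bands take the place of biofilm. The available blots, though few, indicate that this much glucose leaves almost no peroxide-induced complexes, even in PBS. The cells probably reduce them as they form. Wild type would look as blank as an informative mutant, and I'd learn nothing.

I'll move the cultures to 1 g/L glucose in advance and give the bolus in that medium. First I'll use wild type alone to compare overnight with several days' adaptation, alongside high-glucose, untreated and 200 µM diamide controls. Once it gives clear bands that collapse on reduction, every mutant gets that same low-glucose schedule.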